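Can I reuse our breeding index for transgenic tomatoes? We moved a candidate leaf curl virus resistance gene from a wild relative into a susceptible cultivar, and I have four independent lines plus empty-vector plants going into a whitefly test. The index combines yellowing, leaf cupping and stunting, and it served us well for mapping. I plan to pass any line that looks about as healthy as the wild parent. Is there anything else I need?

That pass mark could label a working gene a failure. On its own, a gene may cut virus tenfold and relieve one symptom while another barely changes. The stubborn symptom then holds your index up, and the wild parent may owe its health partly to other genes.

Give yellowing, cupping and stunting their own columns, each running from 1 (absent) to 5 (severe throughout), and never merge them. Rate about ten coded plants per line beside mock-treated plants of that line, on several dates as disease develops. Test each column against the empty-vector plants with Mann–Whitney, correcting for multiple tests. Then measure viral DNA in young leaves by qPCR and divide control load by line load.

The gene passes if independent lines repeatedly carry less virus and improve in at least one column. Name that column before repeating, and describe whatever remains as incomplete protection. Improvement without less virus points to tolerance.

The evidence for this split comes from a single system, so check which symptom tracks load in tomato.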